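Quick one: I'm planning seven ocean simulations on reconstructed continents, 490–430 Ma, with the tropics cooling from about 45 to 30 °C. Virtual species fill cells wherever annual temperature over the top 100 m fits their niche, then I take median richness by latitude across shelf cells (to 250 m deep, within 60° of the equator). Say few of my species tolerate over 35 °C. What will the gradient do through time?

Richness here follows the number of niches that include each cell's temperature. At 45 °C the tropics exclude nearly every species, whereas cooler water at higher latitudes admits many more.

Uncertain shelf placement could distort that pattern, since only shelf cells are counted. However, median richness per cell does not grow with shelf area, and temperature varies mainly with latitude. Misplaced shelves might change a band's temperature by roughly a few degrees, shifting a peak or making a sparse band noisy, but erasing the early tropical trough would take about 10 °C. The 60° cutoff could also hide the earliest peaks, although it would leave the trough intact.

The gradient should therefore start inverted, with nearly empty tropics and richness greatest at middle to high latitudes, possibly at the edge of the window. As the oceans cool, the peaks should move towards the equator, and the tropics should fill rapidly once they drop below about 35 °C, roughly two-thirds of the way through if cooling is steady. By 430 Ma the gradient should look much more modern, with high richness at low latitudes declining polewards. A shallow equatorial dip will remain if more niches cover the mid-twenties than 30 °C.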